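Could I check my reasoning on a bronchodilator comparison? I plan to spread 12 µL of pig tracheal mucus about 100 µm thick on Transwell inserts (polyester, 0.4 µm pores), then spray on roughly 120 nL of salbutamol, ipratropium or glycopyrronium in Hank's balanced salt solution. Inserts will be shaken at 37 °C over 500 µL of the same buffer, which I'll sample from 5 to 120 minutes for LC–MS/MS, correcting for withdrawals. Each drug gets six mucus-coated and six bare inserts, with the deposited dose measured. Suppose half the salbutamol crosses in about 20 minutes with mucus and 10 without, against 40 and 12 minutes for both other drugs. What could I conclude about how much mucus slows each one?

The comparison assumes that the support contributes the same delay with and without mucus, so that is the part to examine. These polyester membranes have little open area, roughly half a percent. Their resistance is common to both arms, but the time needed to drain a donor compartment also scales with its volume. On a bare insert, the drug sits in 120 nL. On a coated one, it spreads into about 12 µL, reducing the concentration driving it through the pores a hundredfold.

As a rough estimate, a 100 µm layer of plain buffer would take three to five minutes to half empty through this membrane, and longer with imperfect stirring or obstructed pores, although diffusion across the layer itself takes only seconds. That is substantial beside salbutamol's ten-minute difference, and it requires no interaction with mucus.

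The bare inserts have a separate problem. If 120 nL were spread over a wet membrane, it should drain far faster than your 10 to 12 minutes. Those times probably reflect patchy droplet contact, drying and redissolution, or pore wetting. A hydrated mucus layer changes all of these, so neither subtracting nor dividing by the bare time removes them.

You could conclude that all three drugs cross coated inserts more slowly, and that ipratropium and glycopyrronium are probably retained by mucus more than salbutamol, since their modest size differences are unlikely to explain a twofold gap in the same geometry. You couldn't conclude that mucus itself slows them twofold and 3.3-fold, or yet that it specifically retains salbutamol. Add inserts carrying 12 µL of buffer, held in dilute agarose if it won't spread evenly, spray them identically and keep them humidified. Comparing mucus against that matched layer will give you the delay you want.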